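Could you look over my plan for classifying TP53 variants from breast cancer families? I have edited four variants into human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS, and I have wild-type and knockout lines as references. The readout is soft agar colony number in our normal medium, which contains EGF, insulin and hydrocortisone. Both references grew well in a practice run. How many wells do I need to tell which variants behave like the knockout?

Get your references to separate before choosing a well count. Constant EGF, insulin and hydrocortisone can let these cells form colonies with working p53, so a damaging variant could look just like wild type.

Wash uninduced cells in supplement-free medium and embed them in 0.35% agar over a 0.6% base. Leave all three supplements out of both layers and the overlay, but put the RAS inducer in each. On day 3, feed with complete medium plus inducer, repeat every two to three days, and count at about three weeks. The early shortage may supply the stress that engages p53, holding back wild-type cells while deficient cells go on to grow.

This schedule rests on knockdown in one mammary system, so first try your references with immediate and delayed supplements, including uninduced wells. Move on to the variants once wild-type colonies are scarce and knockout colonies plentiful. Describe each variant by its colony formation after transient supplement deprivation, since stress tolerance may contribute to the score.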